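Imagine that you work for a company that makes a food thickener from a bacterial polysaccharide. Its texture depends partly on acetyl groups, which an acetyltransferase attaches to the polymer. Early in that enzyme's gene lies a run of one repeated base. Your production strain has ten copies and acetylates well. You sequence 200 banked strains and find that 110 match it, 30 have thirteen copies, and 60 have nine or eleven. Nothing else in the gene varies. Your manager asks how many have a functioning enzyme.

Most of us would count every in-frame gene and answer 140, but that assumes a protein works just because it is translated to the end. The run itself codes for amino acids. Thirteen copies give an enzyme one residue longer than the proven one, and one extra residue, even a repeat of its neighbour, can be enough to stop the reaction.

So draw two columns, one for frame and one for function. Take the length you know is active, ten, and subtract it from each observed length. If you get zero and the gene otherwise matches, write ON. If the difference is not divisible by three, write OFF. A very late frameshift might spare an enzyme, but ours is early. If you get a nonzero multiple of three, write "in frame, function unresolved". This is the step that changes your answer, because those 30 strains leave the ON count. If the database demands yes or no, leave the cell empty.

What do you tell your manager today? Give a range, from ON over the total to ON plus unresolved over the total. Here that is 55% to 70%.

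Then grow several independent thirteen-copy strains, along with the production strain and a frameshifted one, and measure acetylation. Resequence the run from those same flasks. Check that each strain actually made polymer, since the enzyme needs something to modify. If your acceptor were a protein, you would use denatured samples or mass spectrometry, because nearby sugars can block antibodies on intact cells. Consistent product means ON, consistent absence means OFF, and disagreement means you should examine the rest of the pathway.

Please don't leave thinking that longer runs are always inactive. The evidence comes from a single enzyme, and why it fails is unknown. Any length shown to work counts as ON. Repeats in promoters have no reading frame and need their own calibration.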